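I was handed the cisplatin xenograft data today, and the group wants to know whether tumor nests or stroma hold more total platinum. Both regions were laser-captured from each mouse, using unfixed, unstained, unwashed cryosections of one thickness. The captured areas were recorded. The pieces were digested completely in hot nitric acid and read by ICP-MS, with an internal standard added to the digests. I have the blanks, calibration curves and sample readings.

My first question is whether the two regions could have lost different shares of the analyte. That can happen when an unstable or lipophilic drug is solvent-extracted from microdissected tissue. Some may decay during cutting, some may stay bound, and a standard added afterward sees neither loss. In that case I would want conventional homogenates of each tissue from the same mice before ranking anything.

Here, though, the analyte is an element and the tissue was completely digested. Whatever cisplatin turns into on the slide, its platinum remains. Protein-bound platinum enters the digest along with the rest, and there was no staining bath to wash any away. I have no reason to add a tissue recovery correction, so I'll do the ordinary paired analysis.

1. I'll review the blanks, calibration and internal standard response, and confirm that the samples lie within the quantifiable range.
2. I'll multiply each blank-corrected concentration by its digest volume and any dilution factor to obtain the mass of platinum.
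3. I'll divide that mass by the tissue volume, which is captured area × section thickness.
4. I'll average replicate captures within each region and mouse, because the mouse is my independent unit.
5. For each mouse, I'll calculate d = ln(nest concentration / stroma concentration). The geometric mean ratio is exp(mean d). Its 95% interval is exp(mean d ± t × s / √n), where s is the standard deviation of d, n is the number of mice, and t is the critical value for n − 1 degrees of freedom.
6. I'll plot the pairs to see whether one animal drives the answer.

I'll report the ratio as measured and label the concentrations as total platinum per tissue volume. They don't distinguish intact drug from bound or inactivated forms, but total platinum is what the group asked for.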